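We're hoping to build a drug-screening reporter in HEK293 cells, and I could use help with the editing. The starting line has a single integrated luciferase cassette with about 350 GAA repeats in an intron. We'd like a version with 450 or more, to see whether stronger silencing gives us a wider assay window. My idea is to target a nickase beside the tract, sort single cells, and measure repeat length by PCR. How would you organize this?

Start with wild-type Cas9 and a single guide next to the tract. In mouse ES cells, one such cut gives a few percent of clones about 100–240 extra repeats at a 400-copy FXN GAA tract, and most others stay the same. Nicking there gives no detectable gains, so I wouldn't stake your reporter on it.

Those yields may not transfer to a human cassette, and they vary from lab to lab, so check yours with a pilot.

1. Design a guide on each side and use them separately, since yields can differ severalfold.
2. As a starting dose, electroporate two million cells with 122 pmol of Cas9 precomplexed with 230 pmol of guide.
3. Size about 96 clones per condition beside parental DNA, including mock and matched-guide D10A controls.
4. Accept only longer PCR products confirmed by long reads. Sequence the flanks too, because indels could alter luciferase output.

Give a guide up to about 300 cut clones before discarding it, then scale up the side that delivers more confirmed gains.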